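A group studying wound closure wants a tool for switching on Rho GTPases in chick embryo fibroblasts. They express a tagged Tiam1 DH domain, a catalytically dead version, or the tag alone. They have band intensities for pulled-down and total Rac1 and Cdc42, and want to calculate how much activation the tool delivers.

A pull-down band scales with the amount of GTPase and its active fraction, so first define R = pulled-down / total.

With tag alone, R equals a baseline, B. Some endogenous Dbl-family exchange factors contribute little to B because active myosin II binds their DH domains and inhibits them. An added DH fragment can compete for myosin and release them, contributing D even without catalysis. Only the wild-type fragment adds its own catalysis, C. At matched expression, a rough additive model gives:

R(tag) = B

R(dead) = B + D

R(wild-type) = B + D + C

Subtracting dead from wild-type cancels D, which could be most of the response. Instead, report R(fragment) / R(tag) for each fragment and each GTPase. Similar values above one suggest noncatalytic activation.

D may be near zero where myosin holds little exchange factor, or negative if competition for substrate dominates. Findings vary among laboratories, so check these fibroblasts directly. Immunoprecipitate an endogenous exchange factor through an epitope outside its DH domain, and see whether the fragments reduce myosin IIB per unit recovered.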